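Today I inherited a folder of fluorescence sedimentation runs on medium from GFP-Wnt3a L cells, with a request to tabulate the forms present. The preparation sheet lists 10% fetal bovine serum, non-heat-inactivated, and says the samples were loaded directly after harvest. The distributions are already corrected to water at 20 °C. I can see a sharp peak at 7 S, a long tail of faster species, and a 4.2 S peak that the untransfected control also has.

Could the preparation have depressed the 7 S peak? That happens when serum has been treated at 56 °C, which weakens formation of the Wnt3a–afamin complex. This sheet specifies serum that skipped that treatment, so I can read the profiles as they stand, with no rescue cultures.

I will enter 4.2 S as albumin-associated background, 7 S as afamin-bound Wnt3a, and the tail as high-molecular-weight assemblies. Then I will divide each region's area by the total. Finding about half in the tail would be entirely normal.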